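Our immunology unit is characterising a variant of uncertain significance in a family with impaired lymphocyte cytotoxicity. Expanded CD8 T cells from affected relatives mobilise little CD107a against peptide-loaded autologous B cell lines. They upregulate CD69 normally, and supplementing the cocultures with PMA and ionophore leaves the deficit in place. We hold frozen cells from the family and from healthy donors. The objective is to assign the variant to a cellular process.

**Interpretive principle.** The existing findings cannot distinguish a granule disorder from an integrin disorder. Pharmacological stimulation replaces TCR signals but does not supply the adhesive contact that full degranulation requires. Neither preserved CD69 nor a polarised centrosome will count as evidence that integrins bind and transmit force.

**Calibration.** Support for this approach comes chiefly from mouse cultures, and results from other groups are mixed. We will first establish how much healthy donor cells secrete with drugs alone, and whether targets add to it.

**Stage 1.** CD107a and CD69 will be measured at 90 minutes under four conditions: medium, 10 ng/mL PMA with 1 µM A23187, targets across a peptide titration, and drugs with targets. LFA-1 blockade at 10 µg/mL will be paired with an isotype control. Target ICAM-1 will be verified, since resistance to blockade may reflect use of other integrins.

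**Stage 2.** The principal endpoint is CD107a with drugs and targets minus CD107a with drugs alone. An isolated deficit here will suggest abnormal contact. A diminished response to drugs alone will suggest abnormal secretion, but only if healthy cells separate clearly from background.

**Stage 3.** Distinctly dyed effectors and targets will be mixed 1:1, centrifuged at 100 × g, incubated and resuspended in 2% paraformaldehyde. Conjugation equals dual-colour events divided by total T cell events.

**Stage 4.** Degranulation to peptide-MHC beads will be compared with that to beads co-coated with ICAM-1. Absent enhancement will implicate the LFA-1 pathway.

**Stage 5.** Where integrins are implicated, ICAM-1 adhesion will assess binding and DNA tension probes will assess pulling. Any claim specific to force will be tentative, because its role is hard to separate from attachment.

**Reporting.** Trafficking, docking and fusion studies will follow normal contact results. Interim reports will describe inefficient target-induced degranulation uncorrected by TCR bypass, listing adhesion, delivery and fusion as candidates.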